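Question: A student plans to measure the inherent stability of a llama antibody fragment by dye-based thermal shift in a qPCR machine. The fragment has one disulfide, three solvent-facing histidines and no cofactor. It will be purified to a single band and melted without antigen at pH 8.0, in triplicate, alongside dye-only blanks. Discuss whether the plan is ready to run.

Model answer: The plan equates leaving out the known partner with having no partner at all. Small species acquired during handling are invisible on a gel, and they raise the unfolding temperature if they bind the native state. These histidines could retain trace metal, making the fragment seem more stable than it is. Blanks would miss this, and a high Tm would not prove it, since such fragments can be very stable unaided.

One control is therefore missing, because contaminating zinc may elevate the Tm of a non-metalloprotein. The student should treat half the protein, and the buffer separately, with equilibrated Chelex at about 50 mg/mL for an hour. After resin removal, both halves should be melted at matched pH and concentration. A drop beyond scatter, reproduced by 1 mM EDTA and reversed by metal add-back, would implicate metal. The treated Tm should be reported, with the treatment stated.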